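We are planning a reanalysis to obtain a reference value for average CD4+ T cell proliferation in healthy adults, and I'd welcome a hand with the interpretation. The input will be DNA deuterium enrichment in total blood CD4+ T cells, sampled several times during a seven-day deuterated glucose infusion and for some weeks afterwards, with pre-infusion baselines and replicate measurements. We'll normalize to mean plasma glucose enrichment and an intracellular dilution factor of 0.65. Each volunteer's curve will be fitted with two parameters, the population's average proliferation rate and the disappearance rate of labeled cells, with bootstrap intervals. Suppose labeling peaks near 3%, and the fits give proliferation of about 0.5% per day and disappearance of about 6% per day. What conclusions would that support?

Let's check the numbers first. With proliferation p and disappearance d, seven days gives a labeled fraction of (p/d)(1 − exp(−7d)), or about 2.9%, matching our peak.

Does losing 6% while making 0.5% mean the pool is shrinking? No, because p averages over all cells, while d describes the recently divided ones, which turn over faster.

Could labeling saturate? We reach only about a third of the fitted plateau, and the model allows for that curvature. Cells turning over within a day or so could be undercounted, but sampling during infusion would reveal a large contribution as an early jump.

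What about normalization? Plasma glucose equilibrates within hours, which is short against seven days. Our p scales inversely with precursor enrichment, so a 20% error there gives roughly 0.4 to 0.6% per day. The bootstrap misses that uncertainty, but our reading survives it.

We can therefore report average proliferation of about 0.5% per day, equivalent to replacing the pool in roughly 200 days, as a reference for this protocol and dilution factor. Labeled cells disappear from blood with a half-life near 12 days, through death or redistribution. That is not the typical CD4+ cell's lifespan, and our average combines slow naive and faster memory cells.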